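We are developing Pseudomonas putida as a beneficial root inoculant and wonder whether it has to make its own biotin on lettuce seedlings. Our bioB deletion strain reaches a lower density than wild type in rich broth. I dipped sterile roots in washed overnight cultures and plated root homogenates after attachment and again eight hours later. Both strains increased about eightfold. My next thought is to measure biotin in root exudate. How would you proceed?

Hold off on the exudate until you have tested cells that start with little biotin. Broth supplies the vitamin, and once attached to enzymes it survives washing and is used repeatedly. A cell containing Q can double about log2(Q/Qmin) times, where Qmin is its minimum requirement on roots. An eightfold reserve would explain everything you saw. The low broth density does not rule this out, as demand on roots may differ.

1. Verify that the mutant needs biotin in defined medium. If it does, a biotin-free preculture will not provide enough healthy cells.
2. Grow it across a biotin dilution series. Select a concentration that reduces yield, and confirm by plating that the cells remain viable. This step matters most.
3. Prepare mutant and wild type in that medium with low and with ample biotin, so that you can distinguish depletion from the change of medium.
4. Put all four inocula on seedlings with and without added biotin, giving eight conditions. Work out the rescue dose independently, because it may be far above the preculture dose.
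5. Take the baseline after attachment and compute log2(final count/baseline count). Record attachment separately, since depleted cells may establish poorly.
6. Follow more generations, using a light inoculum to leave room for growth, and watch for a late plateau.

Should only the low-biotin mutant fail, and added biotin rescue it, carryover probably disguised a need for synthesis. Should rescue fail, consider starvation damage, poor delivery, or another function for a pathway intermediate. Comparing bioB with an earlier block, such as bioF, addresses the last possibility. If the depleted mutant matches wild type for many generations, BioB is dispensable there and the exudate becomes worth analyzing.

Support for this approach comes from growth data on one other species and cofactor, so let these controls decide. Meanwhile, report only that broth-grown cells showed no defect within eight hours.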